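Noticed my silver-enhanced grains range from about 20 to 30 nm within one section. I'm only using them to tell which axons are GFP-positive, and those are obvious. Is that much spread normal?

Yes, 20 to 30 nm is normal, and quite tight for silver enhancement. Particles start growing at slightly different times, reagent access varies with depth, and neighboring grains sometimes fuse. Size doesn't matter for identifying GFP-positive axons, so keep your protocol as it is.

When you score them, two habits help:

- Use a consistent criterion, such as at least three grains per profile against low background, and check borderline cases in the adjacent section.
- If this is pre-embedding label, only call an axon negative at a depth where others are well labeled, since labeling fades away from the tissue surface.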